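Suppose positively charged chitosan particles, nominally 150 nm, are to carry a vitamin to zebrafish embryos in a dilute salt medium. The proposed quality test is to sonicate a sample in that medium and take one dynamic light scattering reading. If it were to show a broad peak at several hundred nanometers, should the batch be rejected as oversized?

Light scattering infers size from diffusion, so particles stuck together register as one larger object. A reading therefore reflects the clumps originally present, minus those that preparation breaks, plus those it creates. One measurement cannot separate these terms.

The last term is real for Magsphere's roughly 50 nm aminated polystyrene beads, which cup-horn sonication aggregates in RPMI 1640 with 5% fetal bovine serum. Chitosan in embryo medium is not an established case, but the same behavior would make you discard a good batch.

To isolate preparation, hold everything else constant. Halve one fresh suspension, vortex one portion, sonicate the other and measure immediately. Run particle-free medium through both treatments to identify background. Good dispersion means one main peak near 150 nm and a polydispersity index, or distribution width, of roughly 0.2 or below. Confirm single particles by electron microscopy, and remeasure after the exposure period.

The decision follows. If both portions are poor, investigate the stock, medium and concentration. If sonication helps, retain it. If the vortexed portion is good and sonication adds nothing or worsens it, keep the batch and vortex.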